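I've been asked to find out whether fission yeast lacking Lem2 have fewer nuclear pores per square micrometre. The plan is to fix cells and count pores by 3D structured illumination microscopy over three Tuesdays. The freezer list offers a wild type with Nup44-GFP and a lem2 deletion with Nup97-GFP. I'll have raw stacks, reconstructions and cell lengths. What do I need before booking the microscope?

I need a cross, before anything else. With this organism and imaging method, strains carrying different tagged nucleoporins give reproducibly different counts. Those two stocks could differ even if Lem2 had no role at all. Whether the tags report pores differently or the strains really differ is unresolved, but either would spoil my comparison.

1. I'll put Nup44-GFP into the deletion, so that nucleoporin and fluorophore both match. Alm1 would be a poor substitute, since it misses about half the pores, and Nup211 may do likewise.

2. Each Tuesday, I'll grow, fix and image the tagged wild type alongside the mutant. Counts move between replicates even with one marker, so last week's control won't do.

3. I'll select cells at the same cell cycle stage and leave the detection settings untouched throughout.

4. For every nucleus, I'll calculate (count ÷ surface area) ÷ that day's mean wild-type density, then show the ratios for all three days. This is a reasonable way to combine sessions, although it hasn't been shown to beat raw densities.

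5. From the unreconstructed stacks, I'll measure total nuclear fluorescence per surface area. Going by simulations, I should expect to miss around 10–30% of pores. That worsens with density, and probably with clustering, and normalizing won't reliably remove it. If only my count drops, I can't say that pores were lost.

6. If the result matters for the paper, I'll repeat it with Nup97-GFP in both genotypes, as I can't assume that a marker's offset stays constant in a mutant. Both markers could still undercount, so that repeat gets the fluorescence measurement too.

Could I skip the cross? I would need wild types with each tag processed together on three days, with daily density ratios whose scatter and distance from one were both small beside the effect I'm seeking. They might fail that test, so I'll set up the cross today.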